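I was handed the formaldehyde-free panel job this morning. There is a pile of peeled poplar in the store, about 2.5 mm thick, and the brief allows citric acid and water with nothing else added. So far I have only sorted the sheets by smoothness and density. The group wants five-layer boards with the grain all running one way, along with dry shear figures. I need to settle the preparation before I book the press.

These joints hold when an acid-coated face meets untreated wood, while two equally coated faces tend to split apart. My instinct to wet everything would therefore work against me. The acid makes the wood's own polymers bond through esterification, so the sheets must touch intimately.

I'll leave the top sheet and every underside alone. Each of the other four upper faces gets a 50% solution, with the grams calculated as 134 times its area in square metres. I must pencil-mark those faces, because one inverted sheet could give me both a doubled joint and an empty one.

After six hours of drying at 60 °C, I'll stack and press at 180 °C. The stages are 1.5, 3.0, 1.5 and 0.5 MPa, lasting 5, 10, 2.5 and 2.5 minutes respectively. I want intact edges and at least 1 N/mm². If anything opens, I'll look for flipped sheets or stray spray first.

I don't know whether placement or excess acid causes the splitting, as the evidence is only qualitative. Replicates with half the dose per face, pressed beside single-coated and fully double-coated boards, would help me tell.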